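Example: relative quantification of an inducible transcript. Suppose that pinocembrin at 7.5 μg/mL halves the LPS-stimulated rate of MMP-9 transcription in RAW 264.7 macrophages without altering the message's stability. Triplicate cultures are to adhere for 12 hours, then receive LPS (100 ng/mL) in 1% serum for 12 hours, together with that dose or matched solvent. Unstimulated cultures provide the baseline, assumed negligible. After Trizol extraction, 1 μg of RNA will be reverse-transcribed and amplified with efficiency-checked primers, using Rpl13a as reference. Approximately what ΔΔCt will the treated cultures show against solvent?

The ΔΔCt will be about +1 cycle, corresponding to a relative expression of 0.5.

The amount of message reflects its synthesis and decay. Because the starting level is negligible and stability is unchanged, halving transcription throughout the stimulation halves the amount present at 12 hours, whether or not a steady state has been reached. With product doubling each cycle, half as much template needs one extra cycle to reach threshold. Rpl13a stays put, so ΔCt (MMP-9 minus Rpl13a) rises by one, and ΔΔCt (treated minus solvent) is +1.

Could injury to the cells in low serum add to the apparent inhibition? The dose is roughly 30 μM, a moderate concentration for this flavanone and one at which substantial killing of RAW 264.7 cells in 12 hours is unlikely. Both groups share the low serum and solvent. Moreover, losing some cells would not itself shift the result, since equal amounts of RNA are reverse-transcribed and MMP-9 is measured against Rpl13a from the same cells. Toxicity would have to alter the ratio of the two messages in the surviving cells, and nothing here suggests stress of that severity.

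For illustration, if solvent cultures gave Ct values of 23 for MMP-9 and 18 for Rpl13a, treated cultures would give about 24 and 18. Then ΔΔCt = 6 − 5 = +1, and relative expression is 2⁻¹, or 50% of the solvent control.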